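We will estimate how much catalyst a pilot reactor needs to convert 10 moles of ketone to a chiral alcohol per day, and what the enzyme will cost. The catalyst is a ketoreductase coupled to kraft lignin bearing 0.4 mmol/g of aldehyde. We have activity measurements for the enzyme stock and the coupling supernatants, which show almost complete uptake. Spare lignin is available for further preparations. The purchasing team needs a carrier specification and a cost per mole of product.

Reactor sizing will use the measured activity of washed solid, and the carrier specification will be settled first. Lignin adsorbs protein unaided, so complete uptake is compatible with almost complete inactivation. A lightly functionalized grade is particularly doubtful, because its exposed hydrophobic backbone probably does more harm than additional covalent bonds would.

1. We will prepare lignin with about 1.5 mmol/g of aldehyde as the default and compare it with the existing grade and one near 1.9 mmol/g. Each will receive 5 mg protein per gram for the same time.

2. A portion of each will be reduced with sodium borohydride before enzyme addition. Substantial uptake without aldehydes will indicate noncovalent adsorption.

3. Grades will be ranked by units per gram of washed solid. We will also report yield, (offered activity − supernatant activity) / offered activity, and recovery, bound specific activity / free specific activity.

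4. If yield and control uptake are high but recovery is poor, we will coat the carrier overnight with 10 mg/mL polyethyleneimine at pH 10, reduce it with borohydride and wash it. Enzyme will then bind for one hour in 10 mM phosphate at pH 8. If the process requires covalent attachment, we will instead graft glucosamine and oxidize it with periodate.

5. A sample of ionically bound catalyst will be washed with 3 M sodium chloride and then ethanol. Protein appearing on a gel only after ethanol will indicate remaining hydrophobic contacts. Repeated reactions with a separate sample will establish working life.

6. The production target equals about 6,900 µmol/min. Minimum catalyst mass in grams will therefore be 6,900 divided by units per gram under process conditions. Cost per mole will be the cost of one charge divided by its lifetime output.

The provisional budget will assume that less than a fifth of the activity survives. Density could change the required mass tenfold or more, but evidence for that magnitude is thin, so purchasing will wait for step 3.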